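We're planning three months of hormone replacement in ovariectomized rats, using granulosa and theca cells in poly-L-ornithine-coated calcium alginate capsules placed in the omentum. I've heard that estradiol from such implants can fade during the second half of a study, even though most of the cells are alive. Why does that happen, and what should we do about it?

In affected capsules, the crosslinking ion matters: estradiol falls from about day 40–60 with calcium but holds through day 90 with strontium. Calcification is the likely reason, although stiffness, direct effects on cells and luteinization remain possible.

Findings vary among labs, so check yours first. Measure estradiol and progesterone weekly through day 90 against empty-capsule and ovary-intact controls, and inspect retrieved capsules for mineral. Suppressed FSH and LH won't reveal the fall. If estradiol alone declines for several weeks, even without visible mineral, compare otherwise identical strontium and calcium capsules. If it holds, keep calcium.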